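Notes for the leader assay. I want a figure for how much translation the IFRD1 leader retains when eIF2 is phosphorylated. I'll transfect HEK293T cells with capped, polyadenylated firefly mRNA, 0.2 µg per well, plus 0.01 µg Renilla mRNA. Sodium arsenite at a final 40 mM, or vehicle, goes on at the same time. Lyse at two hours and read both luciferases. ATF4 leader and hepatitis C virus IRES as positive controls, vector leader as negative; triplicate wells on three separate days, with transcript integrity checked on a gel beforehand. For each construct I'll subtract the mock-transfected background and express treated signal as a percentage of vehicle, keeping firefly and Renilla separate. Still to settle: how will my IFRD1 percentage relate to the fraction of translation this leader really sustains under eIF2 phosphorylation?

If your percentage proved wrong despite sensible controls, I'd look first at the treatment, because none of those controls establishes that eIF2 phosphorylation caused the repression. The gel checks the input RNA, and falling vector and Renilla signals would accompany poisoning too.

Your notes say 40 mM arsenite. Tens to hundreds of micromolar are enough to phosphorylate eIF2, so this is roughly a hundred to a thousand times the usual dose. Arsenite binds protein thiols and inhibits lipoate-dependent metabolism. At 40 mM for two hours, I'd expect energy depletion, widespread protein damage and dying cells. Because it goes on with the RNA, it can also compromise delivery before much luciferase is made. A leader that tolerates scarce active eIF2 cannot escape those effects. Most likely ATF4 and the IRES would collapse too, and even if they retained some advantage, that would not validate the absolute percentage.

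As written, your IFRD1 figure will probably be near background and greatly underestimate what the leader sustains under eIF2 phosphorylation, with no usable correction factor. Check whether you meant 40 µM, and titrate around that, choosing a dose that raises phospho-eIF2α and represses the vector while preserving ATP and viability. Confirm that ISRIB substantially restores vector translation, and ideally add arsenite after an uptake period, allowing for luciferase already made. The percentage will then reasonably estimate retained translation over the treatment window.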